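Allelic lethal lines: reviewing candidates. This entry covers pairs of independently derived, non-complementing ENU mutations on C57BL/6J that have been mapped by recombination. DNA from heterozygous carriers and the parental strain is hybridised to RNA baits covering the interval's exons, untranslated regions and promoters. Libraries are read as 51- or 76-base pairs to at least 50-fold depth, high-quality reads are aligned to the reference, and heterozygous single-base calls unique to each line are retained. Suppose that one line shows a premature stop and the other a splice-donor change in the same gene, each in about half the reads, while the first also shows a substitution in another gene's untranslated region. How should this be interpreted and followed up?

Could our processing have manufactured these calls? Shearing can oxidise guanine and PCR can miscopy bases, but those errors usually affect a few molecules, far short of half of 50 reads. RNA baits slightly favour the reference allele, which would hide variants. Misaligned paralogues can mimic heterozygosity, but should do so in the parental strain too. Two different, line-specific, damaging artefacts in one gene are very unlikely.

ENU also does more than we want, scattering passengers that travel with the mapped interval. Could the untranslated-region change be the real lethal? We would then need an undetected second hit in that gene in the other line, with both damaging changes being coincidental. One gene disrupted twice explains the non-complementation much better.

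So we read the stop and splice-donor changes as the causal alleles, probably loss of function, and the untranslated-region substitution as a linked passenger. We confirm both by Sanger sequencing, check co-segregation in carriers and informative recombinants, and genotype intercross embryos to show that compound heterozygotes die. RT-PCR across the affected junction will define the splicing defect, and rescue or an independent null allele would provide formal proof.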